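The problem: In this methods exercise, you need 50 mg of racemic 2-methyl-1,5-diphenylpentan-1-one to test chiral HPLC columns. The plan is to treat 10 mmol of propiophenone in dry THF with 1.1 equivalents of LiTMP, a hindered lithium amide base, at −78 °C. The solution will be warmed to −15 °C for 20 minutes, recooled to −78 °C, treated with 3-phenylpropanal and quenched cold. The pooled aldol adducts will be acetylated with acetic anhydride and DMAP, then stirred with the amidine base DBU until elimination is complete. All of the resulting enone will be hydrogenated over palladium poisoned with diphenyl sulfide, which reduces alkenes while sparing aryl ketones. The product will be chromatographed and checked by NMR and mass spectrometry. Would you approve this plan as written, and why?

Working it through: Let's see whether the carbons end up where we need them. Propiophenone can enolize only at its methylene, and adding that carbon to 3-phenylpropanal gives 3-hydroxy-2-methyl-1,5-diphenylpentan-1-one. That is the right skeleton. The target weighs about 252 g/mol, so 50 mg is 0.2 mmol, and we need just 2% overall yield.

The warming step catches my eye first. Could it spoil the enolate? Lithium ketone enolates normally survive twenty minutes at −15 °C in THF, and LiTMP lacks the hydrogens next to nitrogen that let LDA reduce some ketones. Warming might change the aggregation or enolate geometry, and hence the syn/anti ratio. But we pool the adducts and then destroy both stereocentres by elimination, so that ratio never reaches the product.

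Next, the aldehyde is enolizable, and the aldol can reverse. Addition to a preformed enolate at −78 °C should outrun proton transfer, though, and the cold quench limits reversal. The slight excess of base might waste a little aldehyde, which we can easily afford. Any tetramethylpiperidine carried through is too hindered to compete much in the acetylation.

The two acetates might eliminate at different rates, which would matter if we stopped early, but the plan takes the reaction to completion. DBU could leave an E/Z mixture and perhaps a little deconjugated alkene. All of it goes forward, and all those isomers give the same saturated ketone on hydrogenation. With nothing enantiomerically enriched present, that ketone must be racemic.

That leaves the reduction itself. Ordinary palladium could take an aryl ketone on to the alcohol or methylene, but the diphenyl sulfide is there to prevent that. A trisubstituted alkene may react slowly over the poisoned catalyst, and leftover enone could masquerade as a second peak on a chiral column. However, its vinyl proton and mass, two units lower, would show in the checks already planned.

None of these possibilities seriously threatens the identity, the racemic composition or the amount. I'm confident we would get well over 50 mg, and I would approve the plan as written.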